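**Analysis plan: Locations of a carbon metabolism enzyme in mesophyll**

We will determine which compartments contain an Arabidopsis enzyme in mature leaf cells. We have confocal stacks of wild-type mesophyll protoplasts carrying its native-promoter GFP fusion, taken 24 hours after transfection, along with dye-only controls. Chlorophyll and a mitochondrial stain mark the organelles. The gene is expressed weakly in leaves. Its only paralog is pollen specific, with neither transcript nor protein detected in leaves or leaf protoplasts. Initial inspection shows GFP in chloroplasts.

These images arise as each transfected cell makes the fusion and sorts it among its compartments, alongside whatever untagged proteins that cell produces. When those include a more abundant, redundant paralog, a weakly expressed protein can go undetected in one of its locations. That circumstance would call for comparing the native-promoter fusion in wild type and the paralog's knockout, backed by a strong-promoter fusion. Here the only paralog is confined to pollen and is already absent from the cells being imaged. We will therefore analyze the wild-type data as collected.

We will set the GFP background threshold from the dye-only controls and apply it to images taken at the same settings. Overlap with chlorophyll and the mitochondrial stain will be scored in single optical sections, because projections can merge separate objects. For each compartment, we will divide the number of positive cells by the number of transfected cells scored in each preparation. We will report the reproducibly labeled compartments as the locations detected in wild-type mesophyll protoplasts under the native promoter.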